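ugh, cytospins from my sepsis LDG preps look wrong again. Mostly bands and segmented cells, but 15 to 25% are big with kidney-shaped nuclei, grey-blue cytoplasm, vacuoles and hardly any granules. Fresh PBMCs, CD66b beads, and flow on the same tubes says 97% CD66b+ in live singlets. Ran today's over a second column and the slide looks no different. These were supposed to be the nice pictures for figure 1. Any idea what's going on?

Those sound like monocytes. In sepsis some can carry low levels of CD66b, so they would bind the beads, pass your purity check and survive a second column. Metamyelocytes are the runner-up, but usually have pinker, granular cytoplasm and more clumped chromatin.

Check your existing files for a CD66b-low population with lower side scatter, then add CD14, CD15 and CD33 to every prep and plot CD66b against CD14. Monocytes should be CD66b-low, CD14+ and CD33-bright, while metamyelocytes are CD66b-high with little CD14. Don't rely on CD15, which can separate them poorly in sepsis, or HLA-DR, which falls. Sorting and spinning both populations will settle it.

If they're monocytes, deplete CD14 cells before CD66b selection and recheck, or sort CD66b-high, CD14-negative cells. For figure 1, show a representative field with differential counts from the method behind your data, since earlier functional results may include these cells too. Label mixed preps "CD66b+ cells enriched from PBMCs" rather than LDGs.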